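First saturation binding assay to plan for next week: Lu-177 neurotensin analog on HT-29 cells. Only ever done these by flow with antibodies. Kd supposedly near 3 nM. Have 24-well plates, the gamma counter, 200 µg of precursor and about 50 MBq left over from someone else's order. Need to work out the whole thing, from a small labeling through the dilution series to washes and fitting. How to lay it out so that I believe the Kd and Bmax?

I'd run eight concentrations at 4 °C to limit internalization. Unlike flow, counts convert directly to moles, so your peptide concentration must be right.

1. Seed 150,000 cells per well two days ahead, in 48 wells plus three for cell counting.
2. Heat 1 nmol precursor (by net peptide content) with 20 MBq in 100 µL of 0.2 M acetate, pH 5, containing ascorbate. Assuming DOTA, use 90 °C for 20 minutes. Use a low-binding tube or silanized vial, since plain glass can retain much of so little peptide.
3. Confirm at least 95% purity by TLC and HPLC. Old lutetium may need twice the peptide. Assay the withdrawn solution and emptied tube, and correct the stock concentration for any loss.
4. Prepare twofold dilutions from 32 to 0.25 nM total peptide in HEPES-buffered medium with 0.2% BSA.
5. Incubate 0.5 mL per well for two hours, in triplicate, with and without 5 µM neurotensin.
6. Wash three times quickly with ice-cold PBS, lyse in 1 M NaOH, and count alongside 10 µL of each dilution.
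7. Fit total and nonspecific binding together to a one-site model. For Bmax, 1 fmol per 100,000 cells is about 6,000 sites per cell.

Believe the result if specific binding levels off, under 10% of added activity binds, and three independent runs agree within about twofold. If more binds, increase the volume.

Pilot a few wells at 0.25 nM for two and four hours first, and extend the incubation if binding is still rising.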